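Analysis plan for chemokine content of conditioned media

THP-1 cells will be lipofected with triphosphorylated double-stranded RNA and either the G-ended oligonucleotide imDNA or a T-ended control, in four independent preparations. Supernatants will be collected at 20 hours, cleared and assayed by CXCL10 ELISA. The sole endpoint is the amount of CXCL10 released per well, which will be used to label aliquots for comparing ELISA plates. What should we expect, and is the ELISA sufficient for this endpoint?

The ELISA is sufficient. CXCL10 becomes misleading in this system when it is used to vouch for the cells, because its secretion can stay normal while viability declines and a global translational shutdown suppresses interferon. A study claiming healthy cells or specific interferon inhibition would need a viability assay, plus a direct translation measurement if interferon protein fell without its mRNA. Our endpoint is CXCL10 release itself, and a concentration in the medium is valid whatever state the producing cells were in.

We expect that imDNA may leave CXCL10 close to the control level. Lower values have been noted anecdotally with some oligonucleotide batches, so we will record the batch and measure every preparation.

Samples will be assayed in duplicate at dilutions within the standard curve. We will multiply each interpolated concentration by its dilution factor and the culture volume to obtain the amount per well, and summarize the paired ratios across preparations. We will proceed with the ELISA alone and label each aliquot with its measured CXCL10 concentration.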